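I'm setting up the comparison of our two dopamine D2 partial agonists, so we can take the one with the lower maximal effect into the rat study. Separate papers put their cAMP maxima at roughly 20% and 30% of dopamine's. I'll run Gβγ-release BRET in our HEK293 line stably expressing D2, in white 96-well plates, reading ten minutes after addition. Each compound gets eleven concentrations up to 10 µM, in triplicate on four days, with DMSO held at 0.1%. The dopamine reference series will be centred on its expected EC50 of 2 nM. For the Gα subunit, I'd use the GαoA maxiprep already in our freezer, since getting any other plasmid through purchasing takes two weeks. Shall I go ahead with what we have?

We need this assay to separate two fairly similar maxima, so let's see what could blur them. DMSO is low and constant, four days gives us reasonable replication, and 10 µM should saturate typical D2 ligands. Slow binding could shift potency at ten minutes, but matters much less at the top concentrations, where we read the maximum.

The 20% and 30% are harder to carry over. A partial agonist's maximum depends on receptor density and coupling, and those values came from separate cAMP experiments, so we can't even trust their order. We might expect BRET to preserve partial responses because it sits close to the receptor. However, one receptor can activate many G proteins, and the sensor pool is finite. We would also be pairing a stable line, probably rich in receptor, with GαoA, to which D2 couples especially well.

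Do we have any sign that this matters? Your expected dopamine EC50 is 2 nM, whereas its affinity in intact cells is typically hundreds of nanomolar or weaker. That suggests a half-maximal response at around 1% occupancy or less. With so much reserve, even weak agonists can approach dopamine's maximum, although not every lab sees this with GαoA. Their order should be preserved, but the gap risks shrinking into the noise, and replication would do little to recover it. Gαi1 generally couples less efficiently to D2 and should leave more room between them. Still, cAMP assays are amplified too, so compression here isn't certain, and one plate would tell us.

I'm fairly confident we shouldn't commit all four days to GαoA yet. Let's order Gαi1 today and, while it ships, run one GαoA plate with dopamine and both compounds. If both plateau well below dopamine, we finish with what we have. If they crowd near its maximum, we wait and make the choice for the rats with Gαi1.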